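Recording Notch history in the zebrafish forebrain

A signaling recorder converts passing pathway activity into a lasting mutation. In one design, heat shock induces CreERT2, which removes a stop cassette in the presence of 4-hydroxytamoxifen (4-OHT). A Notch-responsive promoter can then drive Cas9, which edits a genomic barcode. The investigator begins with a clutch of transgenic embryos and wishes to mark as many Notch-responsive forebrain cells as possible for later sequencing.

Give many short, closely spaced heat pulses while 4-OHT is continuously present. Permanent excision makes one shock seem adequate, but each shock probably supplies CreERT2 long enough to recombine only a few cells. Expect about a fifth of barcodes to be edited after one, and little more after three widely separated shocks. The following schedule can bring this to about four-fifths without an evident cost in survival.

At 8 hours post-fertilization (hpf), hold embryos at 37°C for 35 minutes, then leave them overnight in 10 µM 4-OHT at 28.5°C. At 24 hpf, place each barcode carrier in a separate PCR tube with 100 µl of 10 µM 4-OHT in embryo medium. With lid heating off, run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, about 19 hours in all. Replace the drug after cycle four. Near 48 hpf, transfer embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C. Wash them and raise those showing the Cas9 fluorescent marker, if the line has one. Its fading indicates when recording ends, which may be within four or five days.

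On day three, amplify barcodes from heads, look for shifted bands and quantify by sequencing. Include single-shock siblings and siblings cycled without drug, the latter of which should be unedited. Test specificity by inhibiting Notch throughout induction, since a brief early block may have no effect.

Cycling favors deletions across several target sites, and roughly a fifth of barcodes may become too short to map. Preserve short products during cleanup and report this fraction separately. Identical edits also arise independently, which is tolerable for scoring edited against unedited but confounds clonal tracing. One pulse remains preferable for sparse labels or smaller deletions.

These expectations rest on limited evidence, and the contributions of pulse number, spacing and drug exposure have not been separated. Confirm editing, and survival through day six, in each new line.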